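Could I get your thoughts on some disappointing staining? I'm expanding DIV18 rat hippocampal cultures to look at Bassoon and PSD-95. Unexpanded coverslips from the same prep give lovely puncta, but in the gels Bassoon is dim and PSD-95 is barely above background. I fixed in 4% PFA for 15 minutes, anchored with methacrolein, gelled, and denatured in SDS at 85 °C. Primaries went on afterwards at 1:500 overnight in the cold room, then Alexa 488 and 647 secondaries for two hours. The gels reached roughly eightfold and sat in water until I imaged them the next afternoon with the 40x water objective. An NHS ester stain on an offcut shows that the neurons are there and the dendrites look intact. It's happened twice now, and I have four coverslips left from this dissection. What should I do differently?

My best bet is too little labelling, made worse by the night in water. Eightfold expansion spreads the epitopes through about 500 times the volume, so coverslip staining conditions often fall short. I'd tackle the causes in this order:

1. The staining is too light. Use primaries at 1:100 to 1:200 for 24 hours at room temperature with rocking, on small pieces in PBS with 0.1% Triton and 2% BSA. Give secondaries at 1:200 overnight. Wash out the SDS beforehand with at least four warm 20-minute washes, since residue impairs binding.

2. Signal is being lost in water. Antibodies can dissociate without salt, so store gels in PBS and expand just before imaging. Alexa 647 can also bleach quickly in water, so try CF568 or Alexa 568 for PSD-95.

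3. The antibodies recognise denatured protein poorly. Good coverslip staining doesn't test this. Choose ones validated for staining after expansion or, failing that, ones giving clean Western blots.

4. The postsynaptic density is still too compact. This is less likely after your mild fixation, but an hour in SDS at 95 °C may expose more epitopes.

Before using another coverslip, restain pieces of your existing gels with the stronger conditions. Give one your current antibodies, one alternatives, and one the hotter denaturation followed by your current antibodies. Image each straight after expansion and again the next day, using fresh fields and identical settings. Overnight fading implicates the water, while rescue by only one treatment identifies the antibody or denaturation as the problem. Check that your 40x has an NA around 1.1 or higher and that the cells face the glass.

Look closely at the NHS offcut too. Dense bars at spine heads would suggest that synaptic protein has been retained.

Then commit one coverslip to the best condition. If nothing works, stain before anchoring and use proteinase K digestion, with Alexa 488 and CF568, because polymerisation destroys much of Alexa 647.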